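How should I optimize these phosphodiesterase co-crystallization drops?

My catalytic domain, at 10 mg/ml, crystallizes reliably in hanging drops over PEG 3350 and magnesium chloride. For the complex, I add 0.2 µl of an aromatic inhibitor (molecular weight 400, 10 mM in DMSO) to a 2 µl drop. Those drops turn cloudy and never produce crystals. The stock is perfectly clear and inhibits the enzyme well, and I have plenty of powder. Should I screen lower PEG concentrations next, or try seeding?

Best answer: Change the solvent that you dissolve the inhibitor in. DMSO loses most of its solvent power when diluted about elevenfold in the drop, leaving almost millimolar compound in a salt solution. Your cloudiness may well be the inhibitor itself, which seeding would not fix. Enzyme assays usually run at far lower concentrations, so they can miss this.

1. Make 1 ml of vehicle from 250 µl Cremophor EL (also sold as Kolliphor EL), 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. That is 25% Cremophor, 24.5% ethanol, 40% PEG 400 and 5 mM Tris.

2. Dissolve the dry inhibitor in it at 10 mM. The microliters needed per milligram equal 100,000 divided by the molecular weight, so yours takes 250 µl.

3. Mix 1 µl of protein with 1 µl of reservoir, then add 0.2 µl of the new stock. Multiplying by 0.2/2.2 gives starting levels of about 0.9 mM inhibitor, 2.3% Cremophor, 2.2% ethanol and 3.6% PEG 400.

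4. Equilibrate over your usual reservoir at your usual temperature.

5. Run DMSO drops on the same plate, and give each solvent a control without protein and another without inhibitor. Solid in the first points to insoluble compound. Solid in the second suggests that the protein dislikes the vehicle or reservoir.

6. Calculate an omit map from any crystals, since they might contain protein alone.

Try all this before using less inhibitor, because a smaller dose can leave sites empty. Cremophor probably works by carrying the compound in micelles, though these may also reduce its free concentration.

Support for the recipe is thin, coming from just one complex, and it does not establish which ingredients are essential or which proportions are best. Let your own plate decide whether it suits this enzyme.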